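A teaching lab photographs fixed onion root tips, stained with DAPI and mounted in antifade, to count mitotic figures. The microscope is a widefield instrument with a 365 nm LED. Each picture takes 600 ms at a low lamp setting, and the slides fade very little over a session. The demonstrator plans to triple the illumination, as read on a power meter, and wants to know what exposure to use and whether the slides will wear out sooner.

Cut the exposure to 200 ms and expect about the same fading per picture. This follows from how the light is absorbed.

Let signal per unit time grow as power to the exponent s, and bleaching rate as power to the exponent b. Multiplying power by r then multiplies the time needed for equal counts by r^(−s). Bleaching per picture is rate multiplied by time, so it changes by r^(b−s).

These exponents need care under pulsed two-photon excitation. There, people often assume that b is 3, although fixed DAPI near 590 nm appears to have b no higher than 2, so the assumption exaggerates the cost of extra power.

A 365 nm LED, however, excites DAPI one photon at a time, far below saturation. Excitations are proportional to power, and each carries a roughly fixed chance of emission and of destruction. Both s and b are therefore about 1. With r = 3, exposure falls to one third and bleaching per picture changes by 3⁰ = 1. The ordinary trade of brightness against time applies.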